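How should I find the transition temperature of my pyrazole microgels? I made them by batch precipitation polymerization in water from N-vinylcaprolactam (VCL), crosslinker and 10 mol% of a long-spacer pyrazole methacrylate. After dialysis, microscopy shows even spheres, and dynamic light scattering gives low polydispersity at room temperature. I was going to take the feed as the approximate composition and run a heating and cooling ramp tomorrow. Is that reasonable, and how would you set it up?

Yes, that is reasonable. Feed becomes a poor guide when a fast-reacting comonomer carries its hydrophobic groups close to the backbone, as short-spacer pyrazole methacrylamides do. In batch synthesis, those can leave VCL out and form tidy spheres that ignore temperature. You used a long-spacer pyrazole methacrylate, which can be expected to follow the feed at 5–15 mol%, so your recipe and measurement plan can stay as they are.

1. Dilute the dispersion with filtered water until it is only faintly cloudy. Check that a further dilution gives the same size. Avoid adding salt, which can encourage warm particles to aggregate.
2. Load a clean, dust-free cuvette and cap it. Make sure the software uses the viscosity of water at each temperature, because a fixed value will distort the sizes.
3. Take quick readings at 20 and 50 °C to check that this range covers the change. You should see a clearly smaller diameter when the sample is warm.
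4. Return to 20 °C and heat to 50 °C in steps of 1 or 2 °C. Allow about five minutes at each step, or longer if readings drift, and collect three measurements.
5. Watch polydispersity along with diameter. If both rise on heating, aggregation may be hiding the collapse, so dilute further and repeat.
6. Cool through the same temperatures and check that the original diameter returns.
7. Plot hydrodynamic diameter against temperature and take the steepest point, or the inflection of a sigmoidal fit, as the transition. Expect it broadly near 32 °C, although a hydrophobic comonomer can lower it.
8. Calculate the volume swelling ratio as (D20/D50)³, using the diameters at 20 and 50 °C.

When you write it up, show both curves, state the solvent and equilibration time, and label 10 mol% as the nominal composition.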